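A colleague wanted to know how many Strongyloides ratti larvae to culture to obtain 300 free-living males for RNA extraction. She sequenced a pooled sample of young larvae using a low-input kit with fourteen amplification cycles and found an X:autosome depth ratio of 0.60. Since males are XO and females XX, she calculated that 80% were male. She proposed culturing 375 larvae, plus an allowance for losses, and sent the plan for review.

In amplified libraries from very AT-rich genomes, equal copy number does not guarantee equal depth. XX S. ratti can show an X:autosome ratio around 0.68, probably because PCR disfavours an X that is some two percentage points poorer in GC. Her calculation credits all of that loss to males.

The culture size should wait for a female baseline. She should prepare several libraries from all-female infective larvae, keeping input, enzyme, cycle number, sequencer and read filters the same as for the pool. Their mean ratio is b. The male fraction is m = 2(1 − 0.60/b), and she needs 300/m larvae before losses.

If b is 0.68, only about 24% are male and she needs nearly 1,300 larvae. Her proposed culture would supply roughly 90 males. If b is 0.60, there may be none to collect.

These figures are provisional, because support for that baseline is limited and laboratories do not all see the same effect. Her replicates will show whether it occurs with her kit, and their spread should set her safety margin.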